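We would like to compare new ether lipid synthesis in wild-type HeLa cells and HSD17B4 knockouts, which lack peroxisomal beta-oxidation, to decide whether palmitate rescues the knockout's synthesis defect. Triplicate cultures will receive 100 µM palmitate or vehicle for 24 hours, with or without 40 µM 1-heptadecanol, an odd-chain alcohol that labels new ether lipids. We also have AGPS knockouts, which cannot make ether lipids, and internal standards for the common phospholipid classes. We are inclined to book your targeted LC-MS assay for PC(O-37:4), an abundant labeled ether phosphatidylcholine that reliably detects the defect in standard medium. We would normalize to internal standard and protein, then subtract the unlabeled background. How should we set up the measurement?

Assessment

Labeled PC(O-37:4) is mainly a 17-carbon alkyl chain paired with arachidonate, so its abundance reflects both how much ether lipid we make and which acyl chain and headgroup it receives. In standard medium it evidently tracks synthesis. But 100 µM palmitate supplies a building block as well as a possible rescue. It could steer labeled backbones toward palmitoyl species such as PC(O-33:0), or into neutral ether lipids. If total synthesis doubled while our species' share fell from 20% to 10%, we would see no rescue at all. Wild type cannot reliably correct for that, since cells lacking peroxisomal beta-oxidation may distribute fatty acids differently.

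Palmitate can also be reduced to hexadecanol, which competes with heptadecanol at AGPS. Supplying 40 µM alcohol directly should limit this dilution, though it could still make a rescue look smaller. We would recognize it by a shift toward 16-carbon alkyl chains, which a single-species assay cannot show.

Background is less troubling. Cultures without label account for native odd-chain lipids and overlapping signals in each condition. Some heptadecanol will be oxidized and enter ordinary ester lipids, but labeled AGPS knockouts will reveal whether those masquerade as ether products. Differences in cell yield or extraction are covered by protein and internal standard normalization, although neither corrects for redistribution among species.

So what should we read alongside our choline species? Ethanolamine lipids are the other major destination for ether backbones, and we already have a standard for them. Nothing guarantees that a fatty acid load affects both headgroups equally, so pooling them could dilute a recovery confined to one.

It takes experimental measurement, rather than deduction, to know how they differ. With palmitate, labeled ether phosphatidylethanolamine (PE) generally recovers almost completely in beta-oxidation-deficient HeLa cells, yet their ether PC does not move. Wild-type ether PC falls, which makes it a misleading reference too. This rests on limited evidence, and the mechanism remains open.

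Our plan should be to measure PE(O-39:7) and PC(O-37:4) as separate results from the planned cultures, each corrected for its class standard, protein and unlabeled background. Rescue means that the knockout's PE marker rises above its vehicle value and approaches the levels in both wild-type groups. If a few other labeled ether PE species rise with it, we can trust that verdict with good confidence.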